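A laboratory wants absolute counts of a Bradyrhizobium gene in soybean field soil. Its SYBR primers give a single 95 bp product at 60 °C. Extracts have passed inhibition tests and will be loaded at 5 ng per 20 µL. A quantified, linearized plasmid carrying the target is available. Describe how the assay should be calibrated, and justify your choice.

A plasmid series would contain far less total DNA than the soil reactions, so one should ask whether the two will amplify comparably. With products of roughly 350–720 bp, nearly empty wells can be less efficient, which inflates sample estimates. The mechanism is unknown, but the problem is mainly one of long products. Short amplicons gain little from added background DNA, and this one is only 95 bp.

An ordinary external curve is therefore appropriate. Prepare fresh tenfold dilutions of the plasmid in low-EDTA buffer, spanning the expected sample range, and run them in triplicate beside the extracts and no-template controls. Check linearity, slope and melt peaks as usual. Interpolate the samples, then convert to copies per gram using the extraction volumes and soil dry mass.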